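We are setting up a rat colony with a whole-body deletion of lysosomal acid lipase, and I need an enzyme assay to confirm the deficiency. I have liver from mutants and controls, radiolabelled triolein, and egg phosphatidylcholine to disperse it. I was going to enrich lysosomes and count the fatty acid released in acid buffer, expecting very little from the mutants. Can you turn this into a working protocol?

Order phosphatidylinositol (PI) before you start. Lysosomal acid lipase (LAL) performs poorly on droplets coated only with phosphatidylcholine (PC), whereas other liver acid lipases manage without negatively charged phospholipids. With your proposed substrate, a true knockout could appear fully active.

1. Prepare the fractions and check lysosomal marker enrichment in both genotypes, since fatty liver separates badly.
2. Make the LAL substrate with 300 µM triolein, including tracer, and 45 µM PC/PI at a 3:1 molar ratio. You can also add 17 µM bis(monoacylglycero)phosphate. Make a second substrate with 45 µM PC as the sole emulsifier to favour the other lipases.
3. Dry each lipid mixture, sonicate it in 100 mM sodium acetate at pH 4.5, and add 5% fatty-acid-free albumin.
4. Test the same pilot preparations on both substrates with vehicle, 20 µM Lalistat 2 to inhibit LAL, or 20 µM orlistat to inhibit lipases broadly.
5. Combine substrate with an equal volume of sample containing 50 µg protein. Hold detergent constant, as Triton X-100 lowers activity. After an hour at 37 °C, extract and count the fatty acids and subtract blanks.
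6. Calculate LAL activity as the vehicle rate minus the Lalistat rate. List the resistant remainder separately in absolute units.
7. For 80% power, use about n = 16(SD/Δ)² + 1 rats per group, where Δ is the pilot genotype difference on your chosen substrate and SD is the standard deviation between animals. If Δ is almost zero, change the emulsion or compare Lalistat-sensitive rates.

The charged substrate should separate the genotypes more clearly. Lalistat should scarcely affect mutants, and orlistat should suppress most activity in both groups. Evidence for complete masking is thin and comes from mice, so let your pilot establish its extent in rats. Do not expect a similar remainder with cholesteryl esters, for which LAL is limiting.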